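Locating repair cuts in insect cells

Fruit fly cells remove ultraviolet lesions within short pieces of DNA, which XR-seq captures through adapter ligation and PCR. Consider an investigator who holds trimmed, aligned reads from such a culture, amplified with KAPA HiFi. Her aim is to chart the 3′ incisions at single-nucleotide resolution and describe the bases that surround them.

Alignment quality cannot establish that an end is authentic. Primers can bind adapter-like bases within unligated fragments, and trimming then deletes those bases, shifting the apparent incision toward the lesion and creating a spurious downstream motif.

Retrieve the three genomic bases following each read, respecting strand. At each length, compare how often they match the adapter's first three bases with chance, the product of their background frequencies. If matches are enriched, especially among short reads, exclude all matching reads and background sites before counting incisions. If they are not, keep them.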